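Any rule for recognising a class may also fit things that its makers never surveyed. PCR primers regarded as specific to the diatom genus Pseudo-nitzschia also match a different diatom common in Arctic water. Its product is of a plausible size, so it is counted as an extra species. Because it favours cold, salty water, the error can even resemble an ecological trend. A misfiled group brings its own characteristics with it, and they look like discoveries.

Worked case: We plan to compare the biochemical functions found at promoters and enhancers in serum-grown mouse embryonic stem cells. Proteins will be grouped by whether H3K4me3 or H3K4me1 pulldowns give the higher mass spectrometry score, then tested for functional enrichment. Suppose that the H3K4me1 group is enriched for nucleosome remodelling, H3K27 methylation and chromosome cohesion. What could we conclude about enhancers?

The H3K4me1 rule corresponds to the primers, and the Polycomb complex PRC2, which methylates H3K27, to the extra diatom. Its subunits bind repressed promoters but tend to enter the enhancer group together, bringing their shared function along. We could thus announce an enhancer activity on the strength of one misplaced complex.

A histone pulldown registers the marks on every fragment that a protein occupies, and not the annotation of its peaks. Polycomb covers wide stretches where H3K4me3 and H3K4me1 are about equally sparse. The scores nearly tie, and PRC2 happens to fall just on the enhancer side.

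As with the diatom, the remedy is to identify the intruder and report it separately. Flag all PRC1 and PRC2 subunits, list each protein's score ratio, and set other near ties aside as ambiguous. Repeat the enrichment test with and without Polycomb, and propose as enhancer functions only those that persist.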